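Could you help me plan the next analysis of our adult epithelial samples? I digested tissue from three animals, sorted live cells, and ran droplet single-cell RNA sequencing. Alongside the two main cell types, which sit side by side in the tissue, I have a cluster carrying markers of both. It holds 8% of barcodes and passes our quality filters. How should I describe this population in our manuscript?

Call it suspected doublets for now. Epithelial neighbors can stay stuck together through a sorter, giving estimated rates near 30%, which the platform's loading-based figure misses.

For each animal, make an equal blend of the two parent types' mean normalized profiles. Correlate your cluster with the blend and with each parent. If the blend wins and reaches the working cutoff of 0.99, check whether the cluster also has elevated UMI and gene counts, lacks its own markers, and attracts DoubletFinder calls. Remove it only if everything agrees. Otherwise, verify co-expression in individual cells by staining before naming it.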